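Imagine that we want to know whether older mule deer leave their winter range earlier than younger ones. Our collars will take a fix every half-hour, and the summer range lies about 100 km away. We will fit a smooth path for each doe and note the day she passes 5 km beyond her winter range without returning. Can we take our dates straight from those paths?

We can. Remember when fitted paths call for extra care: if you score close contacts between mule deer, interpolation lowers the rates of some pairs, so you compare each pair against its raw rate.

But look at what we are measuring today. Each date comes from a single doe travelling kilometres. Her distance from another deer never enters the calculation, so there are no contacts to lose, and a shift of several metres is negligible on this scale. We will read the departure days from the fitted paths and compare the age classes.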